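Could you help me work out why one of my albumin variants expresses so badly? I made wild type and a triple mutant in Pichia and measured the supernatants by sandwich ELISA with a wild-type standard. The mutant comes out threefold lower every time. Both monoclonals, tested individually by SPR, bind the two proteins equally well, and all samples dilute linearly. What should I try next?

The usual move is to troubleshoot expression, but that trusts a calibration you have not tested. Capture may alter a distant detector epitope differently in the mutant. Individual affinities miss this, and a constant bias preserves linearity. Severalfold errors are possible, although how often they occur is unclear.

Purify both proteins from your Pichia process, quantify them by A280, and run both dilution series in blank supernatant on one plate. Read each sample against its own variant's curve. Until you have standards, compare stained-gel bands. Investigate expression only if the gap remains.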